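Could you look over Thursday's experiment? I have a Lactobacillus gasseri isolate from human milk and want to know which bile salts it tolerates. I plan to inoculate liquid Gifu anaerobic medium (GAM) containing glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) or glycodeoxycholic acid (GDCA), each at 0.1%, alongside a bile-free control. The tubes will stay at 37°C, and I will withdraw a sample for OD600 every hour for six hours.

Cut the GDCA to 0.05%. GAM cultures containing 0.1% can gradually turn solid, so a tube that looks normal at inoculation may later be impossible to sample. Neither a blank nor plating will rescue it. Leave GCA, TCA and TDCA at 0.1%. TDCA remains usable there even though it shares GDCA's deoxycholate core.

Evidence for the solidification is limited, so rehearse all six hours before Thursday with your own batch of GAM, both inoculated and sterile. Tilt and pipette each tube hourly. If one thickens, discard its readings and try less bile salt.

On the day, subtract the matching blanks and calculate 100 × treated OD600 / control OD600 for each hour. This gives relative turbidity, so use colony counts before claiming that cells died.

Your doses will now be unequal, so add a set with all four salts at about 1 mM if you want to rank their toxicity. Should you need GDCA at 0.1% or higher, find its minimum inhibitory concentration on MRS agar, using about 0.1–0.75% and five days of anaerobic incubation.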